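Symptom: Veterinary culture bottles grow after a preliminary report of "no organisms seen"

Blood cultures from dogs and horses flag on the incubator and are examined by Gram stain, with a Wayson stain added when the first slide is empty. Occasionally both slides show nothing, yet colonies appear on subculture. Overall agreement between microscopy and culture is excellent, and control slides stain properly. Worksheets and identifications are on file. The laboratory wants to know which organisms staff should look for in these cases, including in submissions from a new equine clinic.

Likely cause: Two stains can remove nearly all the easily seen organisms from consideration while repeatedly missing an uncommon group. The leftovers then look quite unlike the routine isolate list. Overall agreement conceals this because common organisms dominate it.

Action:

1. Retrieve a year or more of flagged cultures, omitting quality control material. Match each identification to both slide readings as first written down, since a Gram result corrected after Wayson hides the original miss.
2. Make a row for each organism group, with Candida albicans separate from other yeasts. Enter the numbers found on initial Gram (G), found only after Wayson (W) and found only by culture (M).
3. In every row, compute W/(W+M) for rescue by the second stain and M/(G+W+M) for escape from both. This is the decisive step, because a single pooled rate would merely reproduce the routine list. Divide each row's M by the sum of M to rank what staff should look for.
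4. To forecast for the equine clinic, multiply each group's prevalence in its submissions by that group's escape rate, and scale the results to total 100%. Use rates from horses where numbers allow.
5. Verify that every eligible culture with an empty first slide is accounted for as rescued, missed or without growth. Put confidence intervals on the shares, and pool additional years if no clear leader emerges.

Interpretation: In adult human blood cultures, yeasts, mostly C. albicans, can account for about half of the organisms that escape both stains. Wayson recovers most missed Gram-negative bacteria but few missed yeasts. The evidence is limited even in people, so let your own table establish which group leads in animals.

Follow-up: Inspect subcultures for yeasts, and never rule them out on two empty slides. If they dominate your misses and fluorescence microscopy is available, evaluate acridine orange. Include a repeat Gram stain in that evaluation to see how much a second look achieves by itself.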